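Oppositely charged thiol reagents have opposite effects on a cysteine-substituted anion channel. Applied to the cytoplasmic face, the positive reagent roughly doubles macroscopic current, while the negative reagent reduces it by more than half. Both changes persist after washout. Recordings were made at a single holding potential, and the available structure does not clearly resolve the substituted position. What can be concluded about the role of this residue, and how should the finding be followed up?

The residue is probably accessible from the cytoplasm, and charge there influences channel function. The likeliest explanation is a position near the inner vestibule, where positive charge attracts anions and negative charge repels them. However, macroscopic current at one voltage cannot distinguish altered conductance from altered gating, so this does not establish that it lines the pore.

I would follow up in this order:

1. Confirm specificity. The parent channel should be unaffected by both reagents, and 5 to 10 mM DTT should reverse disulfide adducts.
2. Record single channels before and after modification. This is the most decisive test, since amplitude changes support a permeation effect, whereas open probability changes indicate gating. Use noise analysis if openings are too small.
3. Measure instantaneous current-voltage relations in symmetrical chloride, over roughly ±100 mV. Inner vestibule charge should preferentially affect anion efflux, which is inward current.
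4. Vary ionic strength. A surface charge effect should weaken with greater screening.
5. Compare a similarly sized neutral reagent, plus lysine, glutamate and glutamine substitutions, to separate charge from bulk.

If conductance follows charge, protection from modification by an open-channel blocker would strengthen the pore assignment. If gating changes instead, measure activation curves and kinetics. Should the native residue be neutral, it may simply lie near the pathway without normally helping to attract anions.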